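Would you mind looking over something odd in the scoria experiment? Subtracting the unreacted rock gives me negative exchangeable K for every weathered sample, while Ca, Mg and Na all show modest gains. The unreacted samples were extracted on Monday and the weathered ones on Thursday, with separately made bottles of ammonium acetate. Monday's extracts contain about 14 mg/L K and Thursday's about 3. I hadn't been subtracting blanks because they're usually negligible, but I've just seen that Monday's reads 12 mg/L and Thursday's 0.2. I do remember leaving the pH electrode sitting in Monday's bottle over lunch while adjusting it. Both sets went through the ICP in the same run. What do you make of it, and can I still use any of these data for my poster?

The electrode almost certainly leaked KCl filling solution into Monday's bottle, which explains the 12 mg/L blank. Subtracting each day's own blank gives about 2 mg/L K for the unreacted rock and 2.8 for the weathered, so the negative values disappear.

You can use Ca, Mg and Na on the poster, provided their blanks are low on both days, and subtract those too. Show unreacted and weathered values side by side and label the gains as net changes in acetate-extractable cations, since the rock's own contribution can fall with leaching. Thursday's K is also fine. The weak number is Monday's K, because it is a small difference between two large readings. An error of 5% in each is enough to swallow the apparent gain of 0.8 mg/L, so I wouldn't claim an increase yet.

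If you have time, re-extract the unreacted scoria in triplicate with three blanks and a couple of weathered samples as a cross-check. Use Thursday's solution if it has kept well, or make a fresh batch, and discard Monday's. Otherwise, show the blank-corrected K as provisional, noting the contaminated reagent, or leave out the K comparison.

In future, check pH on small portions poured off and then thrown away, so the electrode never enters the bottle.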